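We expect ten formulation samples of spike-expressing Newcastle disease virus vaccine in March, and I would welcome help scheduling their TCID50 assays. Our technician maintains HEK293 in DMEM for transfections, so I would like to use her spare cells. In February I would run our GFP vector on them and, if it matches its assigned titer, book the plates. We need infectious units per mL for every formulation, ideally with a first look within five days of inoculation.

Spend February getting adherent Vero growing in VP-SFM. The spike vector gives lower titers on HEK293 in DMEM, where it mostly rounds isolated cells. On Vero in VP-SFM it forms aggregates and breaks up the monolayer. Your proposed trial would miss this difference, because the GFP vector reaches similar titers in both by day 7. Use the spike construct for any trial run.

Vero also suits your schedule. Its plates are readable on day 4, when HEK293 plates cannot yet be scored.

The day before inoculation, seed 96-well plates at 15,000 cells per well in 100 µL VP-SFM with 4 mM GlutaMAX. On day 0, exchange the medium for 100 µL of each tenfold sample dilution in medium with 1 µg/mL trypsin, reserving uninfected controls. Hold the plates at 37 °C in 5% CO2. Calculate by Spearman–Kärber, expecting a coefficient of variation near 35%.

Book all ten formulations on Vero, with a first reading on day 4 and the final one on day 7.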